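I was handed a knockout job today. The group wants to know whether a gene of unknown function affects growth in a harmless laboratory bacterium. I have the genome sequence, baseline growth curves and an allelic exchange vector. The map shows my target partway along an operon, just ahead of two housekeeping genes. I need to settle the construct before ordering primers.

I can only genotype survivors. If those neighbors are essential, even an in-frame deletion could lower their expression enough to hide every mutant. So I'll check their essentiality and this locus in relatives first. If in-frame deletion has failed there, I'll substitute a resistance cassette pointing downstream, with its promoter and no terminator, sparing the next gene's start signals. It stays in permanently. Without precedent, I'll build both alleles. Promoter rescue is an inference from one locus, so I'll check the neighbors' transcripts myself.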